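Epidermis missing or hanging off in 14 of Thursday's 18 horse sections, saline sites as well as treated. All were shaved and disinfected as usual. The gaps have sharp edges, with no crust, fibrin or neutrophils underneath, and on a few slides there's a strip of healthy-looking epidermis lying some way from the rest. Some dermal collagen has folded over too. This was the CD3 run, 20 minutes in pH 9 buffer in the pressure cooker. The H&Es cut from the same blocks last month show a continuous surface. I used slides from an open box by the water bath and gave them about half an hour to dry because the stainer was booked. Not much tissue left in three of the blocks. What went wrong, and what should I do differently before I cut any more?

The epidermis almost certainly lifted during antigen retrieval. Intact H&Es, sharp gaps without inflammation, displaced strips and folded collagen all point to poor adhesion, so the tissue in your blocks should be fine.

The short drying time is my first suspect, since trapped water stops sections bonding. The open box may also have held uncharged slides, or charged ones spoiled by humidity. Pressure cooking for 20 minutes at pH 9 is hard on skin and would expose either weakness.

Use a fresh box of positively charged slides and cut at 3 to 4 µm with a new blade. Float on clean distilled water without gelatin or other adhesive, which interferes with the charge. Drain upright, dry overnight at 37°C, then bake for an hour at 60°C. Retrieve in the same buffer at 95 to 97°C for 20 to 30 minutes, let the slides cool in it for 20 minutes, and rinse gently.

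Before touching the three scarce blocks, test spare horse skin. Compare old and fresh slides, each with short and full drying, in the pressure cooker, and put a fresh, fully dried slide through the gentler retrieval. Duplicates checked straight after retrieval should show which change matters. Then complete the staining alongside horse lymph node to confirm that CD3 remains strong. If sections still lift, try citrate at pH 6 or overnight retrieval at about 60°C, checking the signal again.

Once it works, cut the scarce blocks in one sitting with minimal refacing, collecting every usable section on its own slide. Look for unstained spares from last month first, as they may save you cutting at all.

Keep Thursday's slides as a fallback, but don't count cells in folded or missing areas. If you change retrieval and plan to compare counts, restain all 18 the same way.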